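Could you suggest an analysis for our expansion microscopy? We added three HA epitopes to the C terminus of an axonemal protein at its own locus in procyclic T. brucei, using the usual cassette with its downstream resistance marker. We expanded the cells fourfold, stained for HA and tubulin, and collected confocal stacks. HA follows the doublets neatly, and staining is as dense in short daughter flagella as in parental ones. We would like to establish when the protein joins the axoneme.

Your cassette replaces the gene's 3′ UTR, a major site of expression control in trypanosomes. That change, or a tag disturbing protein contacts, might let a protein that normally waits for maturation enter growing doublets. Expansion sharpens the fusion's position, but a mistimed fusion can sit in exactly the right place.

1. Put the same epitopes on the N terminus in a separate line, leaving the 3′ UTR intact.
2. Expand and stain both lines together, then trace both axonemes in each dividing cell.
3. Subtract background, divide HA signal by traced length, and plot the daughter-to-parent ratio against daughter length for each line.
4. Take ratios near one in both lines as support for entry during assembly. Dim daughters in the N-terminal line alone suggest late entry that your first construct concealed.
5. Settle any conflict by staining wild-type cells with an antibody against the protein itself, since N-terminal tags can also interfere.

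Evidence for this effect is limited and comes from fluorescent fusions, but a small epitope does nothing to restore the UTR. For now, attribute the timing to the HA fusion only.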